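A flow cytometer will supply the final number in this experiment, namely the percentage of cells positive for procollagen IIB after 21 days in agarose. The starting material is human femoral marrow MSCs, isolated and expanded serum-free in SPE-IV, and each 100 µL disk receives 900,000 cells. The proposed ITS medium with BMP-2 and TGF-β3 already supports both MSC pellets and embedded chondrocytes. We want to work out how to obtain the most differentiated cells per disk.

Ignoring proliferation, the yield is Y = N × s × f, where N is the number seeded, s is the fraction surviving culture, and f is the fraction of survivors that convert.

Cytometry gated on live cells estimates only f, which can remain high while s collapses. Pellets show that the medium induces differentiation, but they test survival among tightly packed cells. Chondrocyte gels test survival in another cell type. Neither constrains s for dispersed MSCs, which can indeed die in this medium by day 10, possibly through lost contact and anchorage.

We therefore need to protect s while preserving f. Keeping 5% SPE-IV in the induction medium for all 21 days does this. Its active ingredient is unknown, so it does not follow that albumin-containing ITS+ would work.

Finally, s needs its own measurement. Around half the cells may be dead after agarase release, perhaps from processing, so use live/dead staining of undigested disks. Compare supplemented and unsupplemented disks near day 10, because 5% is an empirical starting point from one laboratory.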